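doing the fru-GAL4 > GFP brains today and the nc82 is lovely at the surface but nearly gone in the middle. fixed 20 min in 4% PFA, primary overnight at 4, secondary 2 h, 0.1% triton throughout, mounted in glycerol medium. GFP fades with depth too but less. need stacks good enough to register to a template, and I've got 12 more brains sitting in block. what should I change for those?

Give them more detergent and much longer in antibody. This looks mainly like poor penetration, which is common with nc82, while the milder GFP fade suggests some optical loss too.

Move the 12 into block with 0.5% Triton today, and keep that concentration throughout. Use nc82 at about 1:30 for 2 to 3 days at 4 °C, then secondary for 2 to 3 days, rocking, with 0.02% azide. Wash at least four times for 30 minutes after each. Your fixation is fine.

For mounting, I'd post-fix in 4% PFA, attach the brains to a poly-L-lysine coverslip, dehydrate through ethanol, clear in xylene and mount in DPX, following the Janelia FlyLight protocol. That kills native GFP fluorescence, so include anti-GFP with the primary. If you need native GFP, equilibrate overnight in Vectashield and use a glycerol or silicone objective if available. Either way, use spacers, because squashed brains register badly. Image at about 1 µm steps, raising laser power with depth.

To check the cause today, look at the far surface in an existing stack. If it's brighter than the centre, penetration is the problem, whereas a steady fade from top to bottom is optical. Try mounting two brains first, and if their centres are still dim, return the rest to primary for three more days and repeat the secondary.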